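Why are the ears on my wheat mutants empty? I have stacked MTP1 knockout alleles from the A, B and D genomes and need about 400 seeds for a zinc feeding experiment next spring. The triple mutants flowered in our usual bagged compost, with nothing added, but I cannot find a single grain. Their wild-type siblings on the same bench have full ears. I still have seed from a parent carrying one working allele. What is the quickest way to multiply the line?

Most people would reach for wild-type pollen, but that will fail because the carpels are sterile as well as the anthers. The likely cause is zinc toxicity. These mutants cannot trap excess zinc in their stem nodes, so normal compost roughly triples the concentration in their flowers. Switching to sandy soil with half the zinc gives plants of normal height that still set no selfed seed.

Start again and withhold nearly all zinc from the seedling stage.

1. Sow your reserve seed and genotype early. Allow at least 30 seeds for each knockout wanted, because they can turn up far less often than one in four. Save plants with one working allele as your compost-fertile backup.
2. Wash the knockouts' roots completely clean. An intact plug brings its zinc along.
3. Pot them in 1:1 sand and perlite by volume, with wild-type siblings treated alike.
4. Make a feed with **0.005 µM ZnSO₄**, about a hundredth of normal. The rest is 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, with 2.5 mM MES at pH 5.8.
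5. Apply it three times a week until the plants mature.
6. Test pollen with iodine just before anthesis. You want it black. Starchless pollen and anthers well short of 4 mm suggest continuing toxicity. Do not trust Alexander stain alone, since partly filled dead pollen also goes red.
7. If fertility disappoints, measure anther zinc before adjusting anything. Around 90 mg/kg is normal for compost-grown wild type, while values above about 230 mg/kg point to toxicity.

This has been shown in only a few chemically induced mutants of one cultivar, so check that your knockouts set seed as well as their siblings before committing to spring.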